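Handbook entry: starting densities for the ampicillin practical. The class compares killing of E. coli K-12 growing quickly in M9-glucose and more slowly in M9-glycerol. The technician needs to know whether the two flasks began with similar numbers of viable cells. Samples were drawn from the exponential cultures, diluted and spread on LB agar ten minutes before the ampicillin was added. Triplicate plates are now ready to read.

Cells with β-lactam wall damage can die on rich agar although they would recover in their own liquid medium, which is why survivors may need most probable number counts. These samples never met the drug, so ordinary plate counting applies.

1. Choose plates with 30 to 300 colonies, to limit both sampling noise and crowding.
2. Divide the mean count by the volume plated in mL and multiply by the dilution factor, to obtain colony-forming units per mL.
3. Compare the flasks directly, since healthy cells from either medium plate well.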